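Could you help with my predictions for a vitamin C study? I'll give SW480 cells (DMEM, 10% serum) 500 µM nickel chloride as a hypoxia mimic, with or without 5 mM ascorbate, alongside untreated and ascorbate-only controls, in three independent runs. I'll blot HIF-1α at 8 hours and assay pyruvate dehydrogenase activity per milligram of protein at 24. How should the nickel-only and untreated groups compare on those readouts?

Consider what an SW480 cell meets when you add the nickel. Oxygen remains plentiful, and serum proteins and amino acids bind some of the metal, so it enters gradually. Over the next few hours, nickel impairs the iron-dependent prolyl hydroxylases that mark HIF-1α for destruction, helped by the scarcity of ascorbate in DMEM. HIF-1α accumulates and induces targets including PDK1, which phosphorylates and inhibits pyruvate dehydrogenase. Eight hours suits the first event, and 24 hours allows time for the second.

Might the cell simply be dying by then? To explain your readouts, nickel would have to cause substantial mitochondrial damage or death among the cells you harvest. Soluble nickel at 500 µM in serum is a usual mimic dose, and a day's exposure is more likely to slow growth and cause modest stress. Normalizing to protein largely handles lower cell numbers, and apoptosis would not readily explain strong early HIF-1α accumulation. A viability count at 24 hours is enough to check this.

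The cell could also lose its state during harvest. Unlike a hypoxic cell returned to air, it retains its inhibitor through a brief wash, so HIF-1α should survive prompt, cold lysis. Pyruvate dehydrogenase can be dephosphorylated in the extract, however, so keep it cold with a phosphatase inhibitor such as fluoride and avoid any activation step that measures total enzyme capacity.

I would predict a clearly stronger HIF-1α band with nickel alone at 8 hours, against a faint band in untreated cells, and lower pyruvate dehydrogenase activity per milligram at 24 hours. Expect a partial fall in activity, less striking than the change on the blot, in cells that are mostly still viable.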